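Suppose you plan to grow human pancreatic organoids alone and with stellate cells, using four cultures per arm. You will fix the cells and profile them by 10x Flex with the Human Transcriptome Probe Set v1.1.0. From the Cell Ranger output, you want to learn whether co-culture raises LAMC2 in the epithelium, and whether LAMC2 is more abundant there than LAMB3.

**1. What could the gene matrix hide?**

It sums each gene's probes. In these cultures, one probe can supply nearly all the counts, even for an abundant gene, so apparent support from three probes may come from one. Unequal efficiency is the likely but untested explanation. Isoform use and binding to related transcripts are also possible.

**2. How should you test for a rise in LAMC2?**

Pool each probe's counts from the raw probe-by-barcode matrix by cell type and sample, including cells that should lack LAMC2. Compare probe totals, then normalized fold changes. Keep the default sums if the fold changes agree, because a constant factor cancels. Use another assay if they disagree beyond replicate scatter, weak probes are too sparse to judge, or negative cells clearly exceed ambient background.

**3. Would filtering let you rank the two genes?**

No. Dropping probes below 20% of their gene's highest probe mean and averaging the rest is workable, but has not been shown to beat summing. Neither filtering nor balanced probes guarantees equal detection between genes. Confirm the ranking with calibrated digital PCR on sorted epithelium.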